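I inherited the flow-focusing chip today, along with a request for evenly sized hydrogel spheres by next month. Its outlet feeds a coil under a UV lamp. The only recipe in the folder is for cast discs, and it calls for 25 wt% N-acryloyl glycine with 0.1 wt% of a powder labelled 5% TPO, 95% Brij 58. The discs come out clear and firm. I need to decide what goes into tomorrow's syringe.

That powder is nearly all surfactant. Discs tolerate it, but at my junction it could lower interfacial tension enough to cause jetting and scatter the sizes. I want the lowest loading that gels, so I'll begin at 0.001 wt% powder, a hundredth of the disc recipe. To get the cure, I'll keep 25 wt% monomer and make the lit coil hold 20 minutes of total flow. Those figures are untested on this chip, so I'll check diameters and FTIR conversion. If the spheres are undercured, I'll lengthen the coil first.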